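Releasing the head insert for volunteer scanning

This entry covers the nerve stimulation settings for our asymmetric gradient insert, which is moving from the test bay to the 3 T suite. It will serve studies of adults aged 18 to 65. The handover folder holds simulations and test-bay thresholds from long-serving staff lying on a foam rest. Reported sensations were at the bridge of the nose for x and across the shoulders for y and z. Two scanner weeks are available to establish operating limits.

1. Spend the scanner time on x first. Its facial threshold can fall well over 20% from test-bay values, even when simulations and the other axes look satisfactory.
2. Recruit 20–30 adults across the intended ages, including the youngest. Age raises x thresholds most, so staff alone may give generous limits.
3. Image the glabella's offset from isocenter at the deepest working insertion in the RF coil. An unnoticed centimeter footward can add about 20 mT/m.
4. Find first sensation at several rise times, then repeat 2 and 4 cm outward. That slope comes from a single coil, and ours may differ.
5. Fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, where τ and G are zero-to-peak rise time and amplitude and φₖ covers mean-centered age and offset. Include nonresponders, since dropping them biases thresholds downward.
6. Solve for G at logit(P) = 0 for the youngest age and deepest position. Set limits below it, because half of such people feel that level.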